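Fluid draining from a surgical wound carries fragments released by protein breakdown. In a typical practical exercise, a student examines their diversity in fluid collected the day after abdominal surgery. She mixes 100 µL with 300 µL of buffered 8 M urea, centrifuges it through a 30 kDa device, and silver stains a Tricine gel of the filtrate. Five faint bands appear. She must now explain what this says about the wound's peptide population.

Taking the lane as an inventory is the usual response, but it overlooks poor recovery during filtration in urea alone. Including 0.05% RapiGest or 0.1% trifluoroacetic acid beforehand generally produces more bands and more mass spectrometric identifications. The student should return to the original fluid, incubate separate aliquots in urea with each additive for 30 minutes, and filter them alongside a urea-only control. Fuller lanes would show that the extraction restricted her first result. Evidence on the size of this improvement is slight, so she should interpret diversity only after making the comparison.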